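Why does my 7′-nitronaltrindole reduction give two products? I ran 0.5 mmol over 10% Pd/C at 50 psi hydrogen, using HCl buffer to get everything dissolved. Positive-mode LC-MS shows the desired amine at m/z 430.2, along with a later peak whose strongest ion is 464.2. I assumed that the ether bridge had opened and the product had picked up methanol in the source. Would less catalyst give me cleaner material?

Check for monochlorinated amine before cutting the catalyst. Its calculated ion is 464.17, and it can form from this substrate in HCl despite the reducing conditions. Look for 466.17 tracking that peak at roughly a third of the intensity, which a methanol adduct of over-reduced material would not give. The chlorine probably sits on the phenol ring, although its position, mechanism and typical amount are not established. To avoid it, swap the HCl for acetic acid. Start from the free base too, since a hydrochloride salt would bring chloride back in.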